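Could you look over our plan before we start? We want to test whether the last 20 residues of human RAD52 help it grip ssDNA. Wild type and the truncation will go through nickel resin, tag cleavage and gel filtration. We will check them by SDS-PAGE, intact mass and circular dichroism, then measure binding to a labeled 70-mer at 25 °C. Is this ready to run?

Your quality controls describe the chain and its fold, whereas the thing that binds DNA is a complex of many chains. Whenever subunits can join up in more than one way, a mutation can alter bulk activity just by favoring one arrangement, with every such control looking normal.

For RAD52, the arrangements are open and closed rings. The closed kind can bind ssDNA about ten times more weakly, and removing the C terminus can make it more abundant. You could therefore see a severalfold loss of affinity and infer a DNA contact that doesn't exist.

Add a check of ring form first, particularly as labs disagree and some preparations contain only closed rings. Run each protein on Resource S in 25 mM HEPES pH 7.0 with reductant, from 0.2 to 0.6 M NaCl. Expect any open rings first, and identify the peaks by electron microscopy class averages. If both forms appear, gel-filter them separately and compare the open pools at equal ring concentrations. A defect that vanishes points to control of ring opening, while one that remains suggests an additional role for those residues.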